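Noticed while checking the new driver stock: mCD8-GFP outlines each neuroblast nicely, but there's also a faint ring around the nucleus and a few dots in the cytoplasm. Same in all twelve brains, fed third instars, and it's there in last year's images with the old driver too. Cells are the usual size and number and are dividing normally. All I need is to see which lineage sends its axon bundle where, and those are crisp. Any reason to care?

No, that's normal for mCD8-GFP. It's a membrane protein made in the ER, which is continuous with the nuclear envelope, hence the ring. The dots are most likely Golgi and endosomes. With the same pattern under both drivers and the cells dividing normally, I have nothing to fix.

I can get on with tracing, setting the exposure for the bundles and letting the cell bodies saturate if need be.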